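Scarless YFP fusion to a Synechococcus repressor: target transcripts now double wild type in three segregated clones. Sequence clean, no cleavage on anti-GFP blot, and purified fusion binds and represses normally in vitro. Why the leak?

My best bet is that there is less repressor in the tagged cells. In Synechococcus elongatus, even a scarless C-terminal fluorescent fusion can roughly halve a protein's level, though that may not hold for YFP or your repressor. Your checks show that the fusion is intact and active, but not that it is present at the wild-type level. The tag could reduce translation, destabilise the mRNA or speed up degradation, and complete proteolysis need not leave a GFP fragment. Three matching clones make a secondary mutation unlikely.

Compare repressor abundance in about four whole-cell lysates each of tagged and wild-type cells, using targeted mass spectrometry on shared peptides or an antibody against the repressor itself, since anti-GFP cannot make that comparison. Normalise to total protein, as binding partners can fall along with the fusion. For a blot, run dilution series with both purified proteins to correct for different transfer. Do RT-qPCR on the repressor transcript alongside, matching light, density and circadian time. For a simple repressor, about half the normal protein could explain your twofold leak.

If both mRNA and protein are low, suspect transcript stability and try recoding YFP for your host or moving it to the other end. If protein is low but mRNA is normal or raised, as it may be with autorepression, follow the protein after blocking translation with chloramphenicol. Faster loss than wild type calls for a different linker, terminus or fluorescent protein. Normal stability points to translation, especially with an N-terminal tag, so retain the first ten or so native codons or tag the C terminus.

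If abundance is normal, the tag may disrupt something your in vitro assay lacks, such as a corepressor interaction or regulatory modification. ChIP-qPCR with the native antibody would test promoter occupancy, and a longer flexible linker or the opposite terminus is the usual fix. Also check downstream transcripts if the gene is in an operon, because the insertion could affect a neighbouring regulator.

The decisive test for dosage is to supply extra fusion from an inducible promoter at a neutral site and see whether repression returns. If no fluorescent version behaves and you don't need imaging, fall back on a small tag such as FLAG.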